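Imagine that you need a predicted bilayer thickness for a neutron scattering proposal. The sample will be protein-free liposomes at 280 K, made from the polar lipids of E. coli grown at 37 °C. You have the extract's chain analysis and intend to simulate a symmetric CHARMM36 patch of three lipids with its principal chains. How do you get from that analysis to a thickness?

Match saturation first, setting Σ(mole fraction × saturated chains)/Σ(mole fraction × total chains) near 0.37, even if one lipid contributes none. Thickness is twice the volume per lipid divided by its area, so tighter packing raises it. Retaining only the principal native chains can shrink that area and add roughly 0.05 nm. Since labs' findings diverge, compare area, thickness and order against the complete mixture in replicates at 280 K. If packing is too tight, try the looser 18:1 Δ9 for Δ11. Quote the matching model's thickness, or otherwise the complete mixture's.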